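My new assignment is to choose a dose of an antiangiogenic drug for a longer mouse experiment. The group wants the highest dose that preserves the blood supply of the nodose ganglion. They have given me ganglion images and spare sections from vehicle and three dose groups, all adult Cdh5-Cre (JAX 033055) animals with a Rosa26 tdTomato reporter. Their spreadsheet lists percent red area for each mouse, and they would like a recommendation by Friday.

I cannot choose a dose from that column. With this strain I should assume that nearly all nodose neurons are red, like those of lumbar dorsal root ganglia. Cre probably switches on briefly in their embryonic precursors, so a lack of Cdh5 in adult neurons is no reassurance. Their large cell bodies could keep red area almost steady while capillaries disappear, making a harmful dose look safe.

The essential job is to stain the spare sections for CD31 and NeuN. I will divide the area of CD31-positive tubes by ganglion area, average within each mouse, and base the dose on those values relative to vehicle.

Since the evidence comes from a single strain and Rosa26 allele, I will also count reporter-positive neurons in nodose and dorsal root ganglia from several untreated adults. Red vessels will confirm that the reporter works, and reporter-negative littermates will define background. Stellate sections cannot substitute, because those sympathetic neurons are spared.

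For later cohorts I will suggest Tie2-Cre (JAX 008863), which spares dorsal root ganglion neurons, after checking its nodose ganglia.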